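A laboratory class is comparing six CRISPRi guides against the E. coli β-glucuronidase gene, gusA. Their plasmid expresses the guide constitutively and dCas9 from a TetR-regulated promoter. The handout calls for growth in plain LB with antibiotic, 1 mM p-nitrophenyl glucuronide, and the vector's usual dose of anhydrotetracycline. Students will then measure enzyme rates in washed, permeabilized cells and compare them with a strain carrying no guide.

**1. When can inducing dCas9 spoil a gusA comparison?**

The risk arises when the inducer is a sugar that also turns the target down. With pBAD-driven dCas9, 0.2% arabinose can keep GusA low regardless of the guide, probably through catabolite repression. For such a plasmid, one starts without inducer, because leaked dCas9 may be sufficient.

**2. Should this class omit its inducer?**

No, the class should follow the handout. Its dCas9 is switched on by anhydrotetracycline, which is not a carbon source and does not cause catabolite repression, and the LB has no added sugar. Withholding the inducer could simply leave too little dCas9 and make useful guides seem poor.

**3. How should the students rank the guides?**

They give all cultures, including the no-guide strain, the same anhydrotetracycline dose. For each sample, they take the straight part of the absorbance trace at 405 nm and divide its slope by cell volume and OD600. They then divide the no-guide result by each guide's result. The largest ratio identifies the strongest guide.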